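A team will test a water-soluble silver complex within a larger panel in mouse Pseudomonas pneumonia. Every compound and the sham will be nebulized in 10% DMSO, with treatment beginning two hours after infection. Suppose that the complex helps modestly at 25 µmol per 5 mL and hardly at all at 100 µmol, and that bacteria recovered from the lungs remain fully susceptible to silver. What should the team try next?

Model answer: Resistance is the natural first thought, but the recovered bacteria are still susceptible.

The disappointing result comes from a design in which one component was never left out. Such a component is easily regarded as controlled, although its influence may grow or change as the drug dose rises. Only removing it can distinguish a poor drug from a poor combination.

That component is DMSO, which this complex does not need. In this model it appears to suppress most or all of the high-dose benefit of soluble silver compounds, reversing their dose response. Why is unknown, and few compounds have been examined, but abandoning the complex now could waste an effective treatment.

The team should stop assuming that uniform DMSO has a uniform effect, and retest at 25 and 100 µmol in sterile water. In the same experiment, it should repeat both doses in 10% DMSO as bridging arms, with an infected sham for each vehicle. Each benefit is treated survival minus that of the matching sham, and the difference between vehicles needs a confidence interval at each dose. If the solvent is responsible, high-dose protection should emerge in water and remain poor in DMSO. In that case the complex should go forward in water.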